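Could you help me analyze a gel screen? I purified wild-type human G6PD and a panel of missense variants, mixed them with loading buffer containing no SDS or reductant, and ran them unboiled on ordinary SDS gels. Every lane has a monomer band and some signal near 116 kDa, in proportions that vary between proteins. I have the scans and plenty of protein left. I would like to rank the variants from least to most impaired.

It is natural to reward surviving dimer, since monomers are inactive, but that could put your worst variants first. On this partially native gel, functional G6PD dissociates to roughly 70% monomer. Variants with impaired structural NADP+ binding can persist as a slower, dysfunctional dimer that cannot form tetramers. What matters most is measuring that slow band separately.

1. Incubate every protein identically, for example at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Include wild type and, ideally, the defective control K403Q.
2. Resolve the 116 kDa region well. Draw separate boxes for the top, middle and bottom dimer bands, and a fourth for monomer.
3. Subtract background and divide each intensity by the sum of all four in its lane. Establish your own wild-type baseline, especially with Coomassie, because the 70% figure comes from Western blots.
4. Compare each fraction with wild type over at least three independent runs, using one-way ANOVA with Dunnett's test.
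5. Flag variants with more top dimer and less monomer, even if the mutation lies far from the NADP+ site. Treat more top dimer as worse, but only provisionally, since evidence for a graded relationship is thin.
6. Leave normal-looking variants tied until you have specific activity and thermostability. Milder defects often escape this gel.
7. Check that the mobility difference vanishes on fully denaturing SDS-PAGE.

Results from other labs are mixed, so test this reading on your flagged proteins with activity assays and size-exclusion chromatography, looking for low activity and loss of tetramer. Gel fractions are not solution populations, and the link between slow migration and structural distortion is inferred. Do not carry the interpretation over to cross-linked samples or other proteins without validating it.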